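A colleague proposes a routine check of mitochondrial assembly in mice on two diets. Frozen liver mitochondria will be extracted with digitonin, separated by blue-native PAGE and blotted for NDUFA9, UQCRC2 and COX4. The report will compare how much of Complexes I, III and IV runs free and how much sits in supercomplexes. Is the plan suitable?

Yes, it is. Scoring free species on blue-native gels calls for care when the species is ATP synthase F1, which appears in some dodecyl maltoside extracts of frozen mammalian material and may be released by the method. This plan measures digitonin-extracted respiratory supercomplexes, which blue-native PAGE resolves well, and no conclusion depends on F1. A parallel clear-native run is therefore unnecessary. Keep the digitonin-to-protein ratio and protein load constant, put both diet groups on each gel, and carry out the experiment as proposed.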